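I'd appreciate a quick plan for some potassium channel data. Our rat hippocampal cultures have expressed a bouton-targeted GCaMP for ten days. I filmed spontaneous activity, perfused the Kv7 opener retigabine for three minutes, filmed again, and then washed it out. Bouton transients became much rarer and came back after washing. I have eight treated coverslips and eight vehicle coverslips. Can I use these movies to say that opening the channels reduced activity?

Your movies suit that question. I would ask for spike recordings if you had altered a conductance for days, since bouton calcium can then recover without firing recovering. Only the indicator was expressed that long, and the channel manipulation lasted three minutes.

Detect transients with identical settings in the same boutons throughout. Calculate events per minute for each coverslip, subtract its baseline rate, and compare those changes between retigabine and vehicle, accounting for culture batch. Show the washout too. A reversible drop beyond that with vehicle supports reduced activity.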